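An embryologist would naturally assume that dextran, a mere sugar polymer, goes wherever there's room. In worm embryos, however, it concentrates around the division spindle, and nobody knows why. Use it as your yardstick, and a protein that really concentrates there looks ordinary. When the yardstick moves with the thing measured, effects disappear.

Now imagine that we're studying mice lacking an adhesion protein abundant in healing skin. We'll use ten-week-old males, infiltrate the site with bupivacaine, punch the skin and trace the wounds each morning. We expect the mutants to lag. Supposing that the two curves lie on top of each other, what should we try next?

Ask what has been done to our yardstick. It has had an injection that we assumed was neutral, and anything that drags a reference towards the test group hides their difference. The injected wild type is our dextran, in logic though not in mechanism, and we could abandon a perfectly good gene.

Bupivacaine can slow the first days of closure until the genotypes are indistinguishable, although both got it and both finish on time. Laboratories report conflicting results, so find out directly. Repeat with both genotypes randomised to bupivacaine or saline, arranging other pain relief for every mouse with your vet. Examine days 0–5. If masking is the explanation, the saline wild types should pull ahead.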